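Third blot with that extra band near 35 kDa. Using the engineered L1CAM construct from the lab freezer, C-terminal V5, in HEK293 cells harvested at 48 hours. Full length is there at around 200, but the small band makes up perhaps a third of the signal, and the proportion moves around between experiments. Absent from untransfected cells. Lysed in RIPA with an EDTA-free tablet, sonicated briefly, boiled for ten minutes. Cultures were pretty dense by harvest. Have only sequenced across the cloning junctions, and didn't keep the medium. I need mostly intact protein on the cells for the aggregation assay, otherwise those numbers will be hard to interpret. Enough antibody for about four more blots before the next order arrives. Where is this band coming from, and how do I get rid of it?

My best bet is the membrane stub left by ADAM10 shedding, which runs near 32 kDa and retains V5. First I should check the construct's history and sequence the whole plasmid, since the engineering could affect cleavage.

One blot can separate the causes:

- For shedding, I'll compare overnight GI254023X at 5 µM with DMSO. Less stub, plus less ectodomain in saved medium (using an ectodomain antibody), would confirm it.
- For cleavage during preparation, I'll add 5 mM EDTA, skip sonication and heat at 70 °C, alongside cells lysed directly in SDS buffer.

For aggregation, I'll harvest subconfluent cells at 24 hours without trypsin, keep inhibitor in all conditions if it works, and check surface L1 by flow. If cleavage persists, I'll try broader inhibition with marimastat or verified wild-type L1.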